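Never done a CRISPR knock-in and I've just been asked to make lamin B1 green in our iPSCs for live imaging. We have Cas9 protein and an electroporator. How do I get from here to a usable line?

I'd put mEGFP on the N terminus of LMNB1 using Cas9 ribonucleoprotein and a plasmid donor, since the C terminus is farnesylated and cleaved. The Allen Institute has already made this line in WTC-11, so buy it if the background doesn't matter. Otherwise, allow about three months.

1. Get their LMNB1 mEGFP donor from Addgene and order the matching guide as a modified synthetic sgRNA. Check the target sequence in your line, confirm the guide can't recut the edited allele and prepare endotoxin-free donor.

2. Start with mycoplasma-free, karyotypically normal cells at about 70% confluence. Rehearse electroporation with a GFP plasmid and the manufacturer's iPSC settings.

3. Mix roughly 60 pmol Cas9 with 120 pmol guide for 15 minutes at room temperature. Electroporate 800,000 single cells in 100 µl with this and 2 µg donor, including a control without guide. Plate on your usual matrix with 10 µM Y-27632.

4. Sort green cells after 7 to 10 days, gating against the control. Expect a modest signal in a few percent of cells or fewer. Freeze some of the pool as insurance. Without a sorter, enrich by repeatedly picking green colonies.

5. Seed sparsely with ROCK inhibitor or CloneR, pick 24 to 48 colonies and keep those with a crisp nuclear rim.

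6. PCR and sequence both junctions, each with one primer outside the homology arm. Sequence the untagged allele too, because it often carries indels. Exclude backbone integration and extra GFP copies, ideally by ddPCR. One tagged allele is enough for imaging.

7. Check karyotype, pluripotency markers and your usual differentiation, then bank two or three clones.

If you get no green cells despite good delivery, try a second guide cutting within about 10 bases of the insertion site.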